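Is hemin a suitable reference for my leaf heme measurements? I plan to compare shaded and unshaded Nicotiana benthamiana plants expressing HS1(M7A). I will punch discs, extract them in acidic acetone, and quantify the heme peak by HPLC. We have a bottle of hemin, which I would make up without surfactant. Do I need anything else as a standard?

Hemin is the right choice. The trouble comes when you soak living N. benthamiana discs in it without surfactant, which leaves the HS1(M7A) signal unchanged. That outcome varies among labs, so anyone imaging should test their own leaves, using 5-aminolevulinic acid to increase heme and gabaculine to decrease it.

Your standard goes straight onto a column and needs neither uptake nor a sensor response. Make a fresh dilution series spanning your samples, run it under the same conditions, and calculate extract concentrations from the curve of peak area against hemin concentration.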